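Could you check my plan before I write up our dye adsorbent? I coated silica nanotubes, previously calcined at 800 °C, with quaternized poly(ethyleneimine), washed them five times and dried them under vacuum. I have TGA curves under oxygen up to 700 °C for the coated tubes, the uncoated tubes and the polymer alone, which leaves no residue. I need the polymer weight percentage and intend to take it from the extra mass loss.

Your plan is sound. Oxidative TGA can overstate a polyamine coating on oxidized carbon nanotubes, because the carbon appears to burn early with the polymer, and such samples need nitrogen analysis. Your tubes are calcined silica, which cannot burn, so the curves you have will do.

Normalize each curve to its dry mass and read the percentage loss, L, at 700 °C. Since your polymer burns away completely, polymer wt% = 100 × (L_coated − L_bare)/(100 − L_bare). Confirm that the coated curve has levelled off, and report that value.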